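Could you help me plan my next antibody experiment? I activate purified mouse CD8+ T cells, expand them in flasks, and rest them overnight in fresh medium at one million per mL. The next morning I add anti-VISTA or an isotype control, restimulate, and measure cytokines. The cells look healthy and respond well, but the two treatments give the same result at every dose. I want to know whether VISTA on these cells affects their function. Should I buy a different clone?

Keep your clone for now, because its target may be gone before you add it. Activated mouse CD8+ T cells can express VISTA for over two weeks, yet they lose it from the surface within a day of being seeded below about 3 × 10⁶/mL. Crowded cultures hold it for at least three days. Your rest is about threefold too dilute, and another antibody would face the same problem.

1. Find your working density. The cutoff comes from a single laboratory, so try 0.5, 1, 2, 3 and 5 × 10⁶/mL in the vessel you will use. Stain before reseeding, at 24 hours and at your endpoint, alongside knockout or isotype controls. Take the lowest density that maintains both VISTA and viability.

2. Restore that density after every wash or split, including the rest. At 3 × 10⁶/mL, the maximum volume in mL is your live count divided by 3 × 10⁶, so 18 million cells get no more than 6 mL.

3. Move to 96-well plates, starting with 6 × 10⁵ cells in 200 µL. If you need larger vessels, also match the roughly 2 × 10⁶ cells/cm² of a flat-bottom well, since it is unknown whether contact or soluble factors matter. Multiply concentration by volume and divide by growth area to check.

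4. Watch viability and medium color, and feed by replacing part of the medium without increasing the volume. This feeding advice, like the well volume and scaling, is an extrapolation.

5. Run both treatments at the same high density. If a readout requires fewer cells, dilute immediately beforehand and keep it brief, because loss can begin within hours.

6. Stain untreated companion wells at the start and end, since your test antibody could mask detection.

If those wells remain positive and cytokines still do not change, the negative result is informative for this clone, and trying another is reasonable.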